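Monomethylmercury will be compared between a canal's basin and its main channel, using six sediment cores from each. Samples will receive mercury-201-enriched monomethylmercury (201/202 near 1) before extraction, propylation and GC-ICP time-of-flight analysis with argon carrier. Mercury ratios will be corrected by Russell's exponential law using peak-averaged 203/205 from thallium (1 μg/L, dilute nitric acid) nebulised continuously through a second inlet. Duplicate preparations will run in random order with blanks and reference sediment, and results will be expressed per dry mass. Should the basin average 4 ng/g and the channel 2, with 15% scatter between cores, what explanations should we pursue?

Before a twofold difference is attributed to the canal, it is worth asking whether the measurement could create it. Thallium arrives as a wet aerosol and mercury as a gas, and the two elements need not have identical mass bias. However, both pass through the same plasma and ion optics at the same time. Bias at these masses is roughly a percent per mass unit, and the mismatch after correction should be smaller. With natural 201/202 near 0.44 and the blend near 1, a 1% ratio error produces about a 1.8% concentration error. Doubling a result would require a ratio error of nearly 30% at one site alone. Similarly spiked samples run in random order will instead share almost the same small error.

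Inorganic mercury can also be methylated during preparation, which a single spike does not correct. At a rough conversion of 0.01 to 0.05%, an extra 2 ng/g would require the basin to hold an extra 4 to 20 μg/g of inorganic mercury. That would mean heavy, localised contamination, which a total mercury measurement would reveal. Only then would an enriched inorganic mercury check become a priority.

The difference should therefore be treated as real, especially as 15% scatter gives a standard error of only about 6% on each mean. The leading explanation is that the quieter basin collects fine, organic-rich sediment, which both holds more mercury per gram and becomes anoxic nearer the surface, favouring microbial methylation. Total mercury, organic carbon and grain size should be measured first, over matched depths. Twice the total mercury with an unchanged methylated fraction would point to supply and particle trapping. A higher methylated fraction would point to greater production, slower demethylation or better retention, which porewater sulfate, sulfide and iron profiles and isotope tracer incubations could help separate.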